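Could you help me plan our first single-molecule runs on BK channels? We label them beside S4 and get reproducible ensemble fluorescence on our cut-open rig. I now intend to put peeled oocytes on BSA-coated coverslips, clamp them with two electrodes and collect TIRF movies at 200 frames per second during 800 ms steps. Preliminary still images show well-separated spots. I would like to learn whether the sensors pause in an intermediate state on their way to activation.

First, replace the BSA. It discourages adhesion but leaves the membrane almost touching the glass, where restricted current flow makes the local voltage creep toward its target. That creep could look like a pause.

Second, build a thin, ion-conducting bed of hydrated polymer, which lifts the membrane without taking it out of TIRF range. Choose 750 kDa polyethylenimine, and do not let its cationic nature put you off. Dissolve it at about 8.6 mg/mL in pH 7.4 saline and give freshly cleaned coverslips a 30-minute soak. Wash out the excess thoroughly and transfer each oocyte into the still-filled chamber.

Third, measure the voltage rise where you actually image, using di-8-ANEPPS, with uncoated glass as a reference. Proceed only if charging takes a small fraction of the shortest pause you want to resolve. Failing that, revise the coating or let less membrane rest on it.

Finally, make sure your spots are still resolvable, and overlay their average on your cut-open records. Rely on that rig for the fastest events, since this surface has not been validated below a millisecond.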